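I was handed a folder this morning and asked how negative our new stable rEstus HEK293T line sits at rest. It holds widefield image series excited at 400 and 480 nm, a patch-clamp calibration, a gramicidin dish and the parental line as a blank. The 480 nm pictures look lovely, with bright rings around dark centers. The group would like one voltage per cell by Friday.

My first instinct is to circle whole cells, but those dark centers prove nothing. Sensor in internal compartments can be almost invisible at 480 nm and bright at 400 nm. It doesn't follow surface voltage, so each cell would read too depolarized by its own amount. The parental blank has no sensor and can't fix that.

So I'll skip the first second for photoswitching, trace just the rim at 480 nm, and cut any stretch that is poorly localized or touches a spot at 400 nm. I'll average those same pixels in both channels, subtract each background carefully, and take R = F480/F400.

The patched cells need identical tracing, optics and bath pH. I'll fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and solve for V, distrusting anything near the plateaus.

The case for rims is only qualitative, so I'll widen a few bands myself. If R falls, I'll keep them tight. The gramicidin cells should then gather near zero.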